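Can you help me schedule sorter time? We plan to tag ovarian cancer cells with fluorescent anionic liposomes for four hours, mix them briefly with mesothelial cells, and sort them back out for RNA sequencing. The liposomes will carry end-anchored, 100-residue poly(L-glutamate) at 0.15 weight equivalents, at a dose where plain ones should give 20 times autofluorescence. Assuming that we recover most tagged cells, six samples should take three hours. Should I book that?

Your timing rests on a decorated particle labelling at least as well as an undecorated one. Decoration replaces one interface with another, though, and the original was already fairly adhesive. A thick fringe of end-held chains can reduce adhesion, probably because it stays hydrated and resists close approach.

At your loading, poly(L-glutamate) lowers association roughly tenfold in the one ovarian line for which there is an estimate. Your tagged cells would then average about three times autofluorescence, and could overlap the mesothelial cells. A strict gate would slow collection and select the brightest minority, while a loose one would contaminate the RNA. Anchoring isn't always harmful, as hyaluronan's gain in CD44-rich liver cancer cells shows, so the booking needs a measurement with your own coat and cells.

Before reserving the sort, compare plain liposomes at your intended dose with grafted ones at 1, 3, 10 and 20 times as much. About ten times the lipid might restore the signal, but that is unproven, so check viability and carryover after washing. If separation stays poor, use plain liposomes, or adsorb the polymer over poly(L-arginine), which raises association about tenfold in that same ovarian line. Run a mock mixture with the chosen label, count cleanly gated cells per minute, and book from that rate.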